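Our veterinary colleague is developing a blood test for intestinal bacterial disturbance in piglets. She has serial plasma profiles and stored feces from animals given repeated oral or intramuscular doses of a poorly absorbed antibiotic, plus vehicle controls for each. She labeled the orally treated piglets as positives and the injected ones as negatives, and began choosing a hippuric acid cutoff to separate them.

A cutoff chosen now could classify disturbed piglets as normal, because nobody has shown that the negatives are unaffected. In rats, even a renally cleared drug such as vancomycin can lower secondary bile acids and hippuric acid after repeated intraperitoneal injection. Hippuric acid also falls with several antibiotics regardless of route, making it a doubtful basis for this test.

She should relabel the injected piglets as unknown and assay feces from both treatments for drug and community composition. Next, she should compare each treatment with its vehicle over time, allowing for repeated samples from each animal. If the injected profile resembles the oral one and several secondary bile acids are persistently reduced, those piglets cannot serve as negatives.

Raised taurine-conjugated primary bile acids are a more selective candidate for detecting gut exposure, although normal values would not prove an undisturbed gut. Any hippuric acid change also calls for a kidney injury check.

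The rat evidence is slim, and pigs have a different bile acid pool, so she must validate each marker against her own fecal measurements.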